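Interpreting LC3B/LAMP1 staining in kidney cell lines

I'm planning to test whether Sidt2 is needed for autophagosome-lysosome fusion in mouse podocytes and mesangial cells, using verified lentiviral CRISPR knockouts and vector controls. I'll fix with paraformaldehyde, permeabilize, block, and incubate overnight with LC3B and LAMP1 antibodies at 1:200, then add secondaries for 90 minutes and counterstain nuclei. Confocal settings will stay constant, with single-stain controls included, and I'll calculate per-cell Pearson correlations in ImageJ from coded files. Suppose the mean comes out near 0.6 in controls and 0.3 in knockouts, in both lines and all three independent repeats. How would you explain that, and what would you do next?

Let's follow one LC3B molecule. It drifts in the cytosol, gets attached to a growing autophagosome, and travels toward LAMP1-positive compartments. After fusion, it is digested if it sits on the inner membrane, or released if it sits on the outer one. We only see overlap during the interval between arrival and disappearance. Once fixed, it stays put, so the overnight incubation adds no more biology.

Could the cell change state just before fixation? A long wait in buffer would feel like starvation, but that takes tens of minutes to build up much autophagy. A quick rinse is unlikely to create the same twofold difference in two lines and three repeats.

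Could our molecule be arriving normally and vanishing faster in the knockout? That would lower the overlap, but losing a lysosomal membrane protein is more likely to hinder digestion than to accelerate it. Poor digestion alone would leave LC3B lingering inside lysosomes and raise the correlation, the opposite of what we see.

Our molecule might also never join an autophagosome, or find fewer lysosomes to meet. Pearson's correlation responds to both, although a fall this large should come with visibly more diffuse LC3B or sparser LAMP1. We can check that in the same images. Plentiful LC3B puncta lying apart from LAMP1 would argue against reduced formation.

So our likeliest explanation is that Sidt2 loss impairs autophagosome delivery to, or fusion with, lysosomes, although staining cannot show that Sidt2 acts directly in fusion. Next we count puncta and the fraction associated with LAMP1, then blot LC3-II and p62 with and without bafilomycin. We expect higher basal levels and a smaller drug-induced rise in knockouts. An mCherry-GFP-LC3 reporter should show more yellow and fewer red-only puncta, with a lysosomal pH measurement to check for poor acidification. Finally, guide-resistant Sidt2 should restore the overlap.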